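To find out how a sugar chain ends, chemists add an enzyme that clips one particular sugar and watch for a chromatographic peak to move. Some zebrafish egg chains end in galactose joined to galactose. Bovine testis galactosidase cannot clip that pair, so the peak stays put although galactose is there.

To follow a protein's depletion, biologists watch a band fade on a blot. But antiserum against its tail may lose the band merely because a tag was fused there, possibly by eliminating the free end. In both cases, a small attachment conceals something still present.

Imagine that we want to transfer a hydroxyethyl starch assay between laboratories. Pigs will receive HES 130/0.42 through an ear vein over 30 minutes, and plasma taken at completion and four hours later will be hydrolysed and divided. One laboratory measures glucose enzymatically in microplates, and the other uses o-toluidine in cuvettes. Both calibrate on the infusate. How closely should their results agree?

One method demands an exact local structure, and methods like that fall behind whenever decorated forms become more common. The hydroxyethyl group is our extra galactose or tag. It hides glucose from the enzyme, though not from o-toluidine. Calibration absorbs the starting proportion, but substitution increases in the animal, probably because sparsely substituted starch is removed first. The enzymatic laboratory will read low, and might be accused of poor technique.

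Neither analogy tells you when the gap opens. You might guess that it grows from zero over hours, but in these pigs most of the shift takes place while the infusion is running. Expect o-toluidine to be roughly 15–30% higher at both times. To test the laboratories, therefore, spike ice-cold blank plasma with infusate, process it immediately, and share that hydrolysate. Never align them on the end-of-infusion sample, and use o-toluidine for all concentrations in infused animals.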